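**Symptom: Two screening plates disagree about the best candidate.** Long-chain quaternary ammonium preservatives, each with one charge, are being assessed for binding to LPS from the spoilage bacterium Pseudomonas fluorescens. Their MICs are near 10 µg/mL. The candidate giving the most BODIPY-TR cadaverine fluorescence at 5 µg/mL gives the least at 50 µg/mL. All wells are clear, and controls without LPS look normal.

**Likely cause:** Mixed preservative–LPS micelles may be quenching liberated dye. Signal loss can begin around twice the MIC, even beneath the preservative's own critical micelle concentration, without clouding wells or affecting LPS-free controls.

**Remedy:** Repeat at 1.25, 2.5, 5 and 10 µg/mL, where displacement may already be strong. The explanation is unproven and this LPS may shift the turning point, so also follow the affected candidate to 40 µg/mL. Choose among candidates at equal molar doses before their peaks. Record any downturn, but do not fit it.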